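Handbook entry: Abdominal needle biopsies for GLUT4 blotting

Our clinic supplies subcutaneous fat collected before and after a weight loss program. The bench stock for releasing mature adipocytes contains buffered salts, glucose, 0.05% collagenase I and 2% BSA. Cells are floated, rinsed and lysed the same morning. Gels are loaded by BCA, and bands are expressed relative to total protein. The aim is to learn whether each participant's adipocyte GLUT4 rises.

The stock's 2% BSA adds 100 µg of protein per 5 µL carried over.

1. Remake it without BSA, because even three extra rinses can leave enough to depress GLUT4 relative to total protein.
2. Digest at 37°C for 45–60 minutes, filter, wash three times and lyse, keeping every solution albumin-free to avoid reintroducing it.
3. Distrust bands at 60–65 kDa, because antibody bound to albumin can mimic GLUT4 (about 54 kDa).
4. Split one biopsy between both recipes and compare yields, because evidence that omission costs no cells is thin.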